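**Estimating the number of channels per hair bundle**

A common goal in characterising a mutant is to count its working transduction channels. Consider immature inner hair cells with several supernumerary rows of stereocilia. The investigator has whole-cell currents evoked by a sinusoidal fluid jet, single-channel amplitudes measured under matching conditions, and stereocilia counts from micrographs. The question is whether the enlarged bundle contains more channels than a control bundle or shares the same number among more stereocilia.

The channel count is N = Imax/i, where i is the single-channel current. This assumes that nearly every channel opens, so any shortfall in Imax passes proportionally into N. In a bundle with supernumerary rows, a moderate sinusoid may leave some rows understimulated, while a powerful one may break the bundle apart. The resulting low count can falsely suggest that a normal complement of channels has been spread more thinly. Establish Imax as follows before dividing.

1. Set up two matching bursts with an intervening step toward the tallest row. Five cycles at 50 Hz per burst and a 100 ms step are provisional choices. Rest the cell for several seconds between sweeps.
2. In preliminary cells, try the second burst both during the offset and immediately after it. Adopt one arrangement for all animals.
3. Under visual control, bring the sinusoid up until the current levels off, always remaining below drives found to separate rows.
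4. With that amplitude fixed, introduce the step at roughly a quarter of the peak drive. Advance it gently until the second response no longer increases, provided that the bundle remains cohesive.
5. Tabulate the mean peak-to-peak currents, I1 and I2, and R = I2/I1 for each genotype. An R above one points to channels that the sinusoid alone would have left uncounted. An R near one with flat peaks supports saturation, and an R below one suggests adaptation, rundown or injury.
6. Verify that bursts without a step show no gain and that channels still close on the negative half-cycle during any held offset. Retest a small stimulus, and omit sweeps that follow row separation or persistent current loss.
7. Calculate N from the largest reproducible current, giving it as a lower bound wherever the response is unsaturated.

Experience with this procedure is narrow, so measure R in your own cells instead of applying a borrowed correction factor. A higher N is compatible with functional extra rows, but it does not show where the channels sit or that every one was opened.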